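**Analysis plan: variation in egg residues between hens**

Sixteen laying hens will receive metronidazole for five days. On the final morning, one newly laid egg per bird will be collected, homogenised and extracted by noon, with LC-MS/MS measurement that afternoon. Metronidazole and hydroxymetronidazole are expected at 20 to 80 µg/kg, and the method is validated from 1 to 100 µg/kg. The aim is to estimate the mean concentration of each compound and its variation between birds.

Storage would affect this plan if the eggs waited under refrigeration, where a month can remove more than half of either residue. That would call for prompt freezing at −20 °C or a method suited to the reduced levels. Here, the eggs are measured on the day they are laid, so the expected concentrations apply directly and the routine method will be used.

1. Calibration standards will be prepared in blank egg at 5, 10, 25, 50, 75 and 100 µg/kg, bracketing the expected values.
2. Each egg will be extracted in duplicate with deuterated internal standards. A blank and freshly spiked controls will accompany the batch to check contamination and recovery.
3. Concentrations will be read from the calibration of analyte to internal standard peak area ratios. Samples above the range will be diluted by the validated procedure and rerun that day.
4. Duplicates will be averaged to give one value per hen. For each compound, we will report the mean, its 95% confidence interval and the standard deviation between hens.

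The report will state the collection and analysis times and the handling temperature. No allowance for storage loss or additional concentration step is needed.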